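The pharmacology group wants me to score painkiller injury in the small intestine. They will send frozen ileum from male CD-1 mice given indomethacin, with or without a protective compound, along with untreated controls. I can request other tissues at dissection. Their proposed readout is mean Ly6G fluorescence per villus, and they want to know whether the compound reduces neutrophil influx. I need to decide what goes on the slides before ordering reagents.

Averaging over a villus includes a lot of epithelium, so I need to think about whether that layer is negative. In young adult female BALB/c mice, distal colonic epithelial cells express Ly6G and stain strongly even when healthy, while proximal ones show little or none. For ileum in CD-1 males, the question is open, and I should control for an epithelial signal.

It would matter here because indomethacin damages the lining. If that lining carries Ly6G, losing it would lower the score while incoming neutrophils raised it. A compound that preserved the villi could look useless. An independent neutrophil marker only costs me one more antibody, so I'll order one against neutrophil elastase.

My bench plan is as follows.

1. I'll request healthy proximal and distal colon as well, and cut everything frozen at 10 µm.
2. Working at room temperature, I'll fix for 15 minutes with 4% paraformaldehyde, then permeabilise for 10 minutes with 0.3% Triton X-100/PBS.
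3. I'll block with 3% BSA/PBS for an hour.
4. The conjugated elastase and Ly6G antibodies will stay on overnight at 4 °C.
5. Next morning, I'll wash with PBS/0.1% Tween-20, apply phalloidin for 30 minutes, mount with DAPI and go to the confocal.

Healthy distal colon has few neutrophils, so it will show whether my Ly6G antibody labels epithelium in these animals. If they behave like BALB/c females, I should see a bright lining with hardly any elastase-positive cells. Untreated ileum will answer the same question for the tissue I'm scoring, and any staining of its lining will go in my report as epithelial signal.

I'll tell the group today that I will judge their compound by elastase-positive cells per square millimetre of mucosa, sampled at a fixed distance from the caecum.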